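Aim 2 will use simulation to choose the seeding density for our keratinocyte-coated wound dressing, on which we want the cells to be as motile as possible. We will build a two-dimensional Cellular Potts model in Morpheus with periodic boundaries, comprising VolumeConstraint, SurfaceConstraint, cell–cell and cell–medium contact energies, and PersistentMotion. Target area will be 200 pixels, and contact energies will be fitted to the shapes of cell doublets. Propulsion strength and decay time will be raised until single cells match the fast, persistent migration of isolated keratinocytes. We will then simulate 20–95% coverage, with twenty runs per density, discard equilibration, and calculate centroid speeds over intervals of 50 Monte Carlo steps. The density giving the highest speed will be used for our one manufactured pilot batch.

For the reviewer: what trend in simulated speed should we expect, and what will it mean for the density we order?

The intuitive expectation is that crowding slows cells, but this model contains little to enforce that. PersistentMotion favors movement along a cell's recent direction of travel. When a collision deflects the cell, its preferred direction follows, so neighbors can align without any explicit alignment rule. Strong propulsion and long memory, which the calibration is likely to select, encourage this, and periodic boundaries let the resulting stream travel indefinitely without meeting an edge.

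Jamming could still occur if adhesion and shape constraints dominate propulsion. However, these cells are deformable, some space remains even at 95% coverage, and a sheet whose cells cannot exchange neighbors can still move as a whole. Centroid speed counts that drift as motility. Both jamming and streaming assume that a simulated cell stays in one piece, so does anything here ensure that? A cell is only a set of pixels sharing a label. VolumeConstraint controls their number, and SurfaceConstraint charges a finite price for extra boundary, but neither requires them to touch. Strong propulsion could outweigh that price when cells collide, letting them split and slip through neighbors that should block them. Their centroids would keep moving, inflating speed in crowds and perhaps turning a decline into a rise. Calibration on isolated cells could easily miss this, and twenty runs would simply repeat it.

The curve may therefore rise, but I would not take that as a reason to seed densely. The applicants should count connected pieces per cell at each coverage, and repeat the whole series with ConnectivityConstraint, refitting single cells if necessary. A rise that survives in intact cells could reflect streaming, whereas one that vanishes with the fragments is an artifact. No density should be ordered from this model until that comparison is made.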